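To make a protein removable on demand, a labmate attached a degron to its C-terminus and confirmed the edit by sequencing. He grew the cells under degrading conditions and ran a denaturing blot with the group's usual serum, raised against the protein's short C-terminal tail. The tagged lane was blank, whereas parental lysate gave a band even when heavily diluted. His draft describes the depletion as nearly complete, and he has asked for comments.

The draft needs evidence that this serum can detect the fusion. Parental dilutions establish sensitivity only for native protein. Although polyclonal, a tail serum may recognise very few epitopes, and if they include the free carboxyl terminus, tagging abolishes binding. Boiling cannot restore it. The same blank lane could therefore appear with no depletion whatever. The evidence is too limited to say how common this is, but checking is simple.

He should run parental and tagged cells under both stabilising and degrading conditions, then probe matching blots with the serum and an antibody against a distant region. The deciding lane is the stabilised tagged sample, which must show a band larger than the native one by the mass of the degron. If neither antibody finds it, he has not confirmed expression.

With whichever antibody does find it, he can calculate 1 − (degrading / stabilised) from loading-corrected signals, using dilutions of stabilised tagged lysate to establish linearity and sensitivity. He should claim depletion only once that band has fallen.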